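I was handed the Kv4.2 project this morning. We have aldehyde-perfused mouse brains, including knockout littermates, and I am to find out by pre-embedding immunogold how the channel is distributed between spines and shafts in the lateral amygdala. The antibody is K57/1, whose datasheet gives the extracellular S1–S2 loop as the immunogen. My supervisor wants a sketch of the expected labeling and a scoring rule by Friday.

My first impulse is to draw dots outside the membrane, but the immunogen is a poor guide here. In fixed amygdala, K57/1 labels the cytoplasmic side. An outside-only rule would have me rejecting the real signal. I'll sketch gold just inside the extrasynaptic membrane and give the predicted epitope its own symbol.

The evidence is only qualitative and the cause is unknown, so I need a pilot before committing to a rule. I'll cryoprotect in sucrose and freeze-thaw to give the antibody access to the interior. Then I'll tally particles on each side wherever the membrane is cut squarely. Neighboring sections will get a Kv4.2 C-terminal antibody, and a peroxidase run will tell me which compartment is labeled without relying on silver grain position.

The knockouts go through the same solutions, preferably with an independent cell marker. If the inner gold disappears there and matches the C-terminal pattern, I'll build the spine and shaft counts around it. That still won't tell me which epitope is bound or what happens on living neurons.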